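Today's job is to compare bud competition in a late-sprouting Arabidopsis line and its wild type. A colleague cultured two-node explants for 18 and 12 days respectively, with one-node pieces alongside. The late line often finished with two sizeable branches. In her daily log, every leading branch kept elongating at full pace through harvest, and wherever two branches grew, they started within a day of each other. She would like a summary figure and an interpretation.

Two sizeable branches after a long culture would mislead me if the leader had stopped and a suppressed bud had then made up the distance. Final lengths would look balanced despite strong inhibition earlier. But the log rules that out. No leader stalled, and paired branches started together. I can use the ordinary endpoint comparison.

I'll begin by identifying explants with at least one active bud, using growth above about 2.5 mm/day and making sure that this cutoff falls between the slow and rapid phases in her records. The percentage of active explants gets reported for each genotype. The rest stay out of the competition score, because two dormant buds can be equal in length without telling me anything about rivalry.

Next I'll calculate the relative growth index for each active explant, dividing the longer final length by the sum of the two. For instance, 33 and 27 mm would give 33/60, or 0.55. Equal branches give 0.5, and complete dominance gives 1.

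For the figure, I'll show one point per explant, grouped by genotype, with the means and sample sizes. I'll also estimate the difference between genotypes and its confidence interval. Both culture durations belong in the legend.

The late sprouting deserves its own panel. I'll take the number of days before the longest bud crossed the activity cutoff, and its maximum growth rate, and present them apart from the index. Her one-node pieces will tell me whether the delay also occurs when a bud has no neighbor.

Then I'll read the result at face value. If the late line's index is clearly lower, I'll tell her that it supports weaker competition between its buds, and add a sentence saying that the paired branches grew concurrently. There is no reason to repeat the assay or choose an earlier scoring day.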